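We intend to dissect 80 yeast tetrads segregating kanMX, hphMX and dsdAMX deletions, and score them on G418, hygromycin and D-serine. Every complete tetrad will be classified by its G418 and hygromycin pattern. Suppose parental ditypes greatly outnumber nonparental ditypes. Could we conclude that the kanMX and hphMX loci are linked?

Your inference treats growth on a plate as a genotype, and mistaken genotypes can turn parental combinations into apparent recombinants. One of your markers is open to that doubt: dsdAMX plate calls can be much less reliable than antibiotic calls, for reasons nobody has established. A conclusion about that locus would need molecular support.

But a wrong call matters only if it enters the calculation or decides what gets counted. You include every complete tetrad and classify it by the two antibiotics, so reversing every D-serine call would leave your counts unchanged.

So yes, that excess would show linkage. Test the two ditype counts against equality, and estimate the distance with the Perkins formula, directly from your antibiotic plates.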